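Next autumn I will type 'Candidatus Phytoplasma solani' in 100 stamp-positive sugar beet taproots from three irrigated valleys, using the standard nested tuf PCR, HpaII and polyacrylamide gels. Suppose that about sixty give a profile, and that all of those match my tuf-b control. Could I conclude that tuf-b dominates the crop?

That inference runs from the cases a method can read to all cases, and from a shared pattern to a shared identity. Unread cases may differ from the others, and distinct things can look alike under a single test. Your forty blanks would be infections of unknown type, and your sixty matches could be tuf-b or tuf-d. You might therefore declare a minor type dominant.

Losing nearly half of stamp-positive taproots is a known, unexplained weakness of the standard primers. Before concluding anything, rerun the negative and very weak extracts with fusAF1/tufBR1, followed by fusAF2/tufBR1 in a semi-nested round, which should recover most. Then cut all products, including the first sixty, with TaiI at 65°C and separately with HpaII at 37°C, beside references amplified the same way. Claim dominance for tuf-b only if it still leads once TaiI has separated out tuf-d.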